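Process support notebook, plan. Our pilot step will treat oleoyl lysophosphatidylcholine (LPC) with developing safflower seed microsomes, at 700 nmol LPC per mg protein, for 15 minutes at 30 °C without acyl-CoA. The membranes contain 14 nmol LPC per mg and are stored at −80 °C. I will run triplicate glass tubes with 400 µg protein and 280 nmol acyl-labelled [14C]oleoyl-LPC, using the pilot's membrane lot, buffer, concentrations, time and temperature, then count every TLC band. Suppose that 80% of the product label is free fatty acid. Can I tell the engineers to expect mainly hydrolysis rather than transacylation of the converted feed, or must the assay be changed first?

The obvious objection is the substrate load. At fifty times the endogenous LPC content, the feed can act as a detergent, disrupt the membranes and favour hydrolysis over transacylation. That would undermine a claim about what safflower seeds normally do. But 280 nmol on 400 µg is exactly the pilot's 700 nmol per mg, at the same concentrations, time and temperature. Any detergent effect belongs to the process being predicted, and lowering the load would make the assay less relevant. Selective loss of activity during frozen storage is covered likewise by using the same lot.

Label accounting is the next candidate. Transacylation between two LPC molecules puts both labelled chains into phosphatidylcholine, whereas hydrolysis releases one labelled fatty acid per event. The share of product label therefore directly reports the fate of converted feed chains, and counting every band captures transfer to other lipid acceptors. Endogenous LPC contributes only 5.6 nmol per tube, about 2% of the pool, which cannot reverse an 80 to 20 split.

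Free fatty acid could also arise through transacylation followed by cleavage of the product. A single endpoint does not exclude that route, but its net outcome at fifteen minutes is still hydrolysis, and the engineers receive the same material. Chemical breakdown during such a mild incubation and ordinary extraction should be slight, and fatty acid separates readily from both phospholipids on TLC. Neither breakdown nor band overlap plausibly accounts for so dominant a product.

Run the assay unchanged. If 80% of product label is free fatty acid, tell the engineers to expect mainly net hydrolysis, about four fifths of the converted feed, with this membrane lot under the pilot conditions. I would regard that forecast as well supported.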